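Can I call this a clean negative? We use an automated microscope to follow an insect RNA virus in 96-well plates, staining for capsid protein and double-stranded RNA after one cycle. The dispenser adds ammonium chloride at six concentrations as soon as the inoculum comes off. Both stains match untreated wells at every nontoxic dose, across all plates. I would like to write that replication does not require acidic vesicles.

**Best answer:** Your dispenser ran only once, so every treated well has the same exposure history. A dose that looks inert when present throughout can sharply inhibit a virus when first given during exponential growth. Extra doses, plates and stains cannot reveal that.

Make start time a plate variable. Map an untreated, synchronized cycle, then assign columns to receive drug after adsorption, before the rise, halfway up, at its end and on the plateau. Keep additions around the rise less than a sixth of a cycle apart. Give controls matching dispenses, fix sister wells at each addition, and fix everything else together. Plot log10(treated/control) against start time, and confirm with titer and RNA from an unfixed plate.

A dip marks a drug-sensitive window. Before attributing it to acidity, measure vesicle pH, check viral translation and repeat with bafilomycin. Your sentence is justified only if no start time matters despite verified neutralization.

Evidence for this reversal is narrow, and your virus may not show it. For now, write that staining was unchanged under continuous exposure.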